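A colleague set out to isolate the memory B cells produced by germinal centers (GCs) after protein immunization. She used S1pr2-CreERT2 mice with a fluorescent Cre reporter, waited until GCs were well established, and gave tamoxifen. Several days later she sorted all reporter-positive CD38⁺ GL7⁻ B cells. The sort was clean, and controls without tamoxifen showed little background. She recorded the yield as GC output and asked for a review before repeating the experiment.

The S1pr2 label is her only evidence of GC origin. That driver also marks activated B cells that become memory without entering a GC, and it does so throughout the response. Despite her wait, about half the sorted cells may be GC-independent.

Extra stains are a poor substitute for knowing a cell's history. Selecting IgM⁻ IgD⁻ cells improves purity but forfeits half or more of the target, and selecting antigen binders can raise the contamination. She should repeat the work with a division reporter.

1. Combine S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, and Col1a1-tetO-H2B-mCherry. Avoid tdTomato, whose spectrum overlaps that of mCherry.
2. Six days after immunizing, inject 2 mg doxycycline intraperitoneally. Follow with 1 g/L in drinking water containing 5% sucrose for six days. Cells stop making mCherry and halve it whenever they divide.
3. Administer tamoxifen by gavage on day 9 and take tissue between days 12 and 19. For later output, move all dates together.
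4. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Reserve near-infrared for viability dye and a CD4, CD8, NK1.1, and F4/80 dump.
5. Select live, dump-negative singlets, followed by B220⁺, CD38⁺ GL7⁻, and ZsGreen⁺ cells.
6. For every mouse, define high mCherry with follicular cells and low mCherry with CD38⁻ GL7⁺ CD95⁺ cells. Low means four or more divisions.
7. Sort low cells as predominantly GC-derived and high cells as GC-independent, regardless of isotype or antigen binding.

Laboratories do not all agree on this pattern, and strong extrafollicular proliferation can blur the split, so she should validate it. Nearly all GC cells should be low, high memory cells should rarely be switched, and low memory cells should show more mutations, CD80, and PD-L2.

If the breeding is impractical, she can sort reporter-positive IgM⁻ IgD⁻ memory cells and confine her claims to switched memory.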